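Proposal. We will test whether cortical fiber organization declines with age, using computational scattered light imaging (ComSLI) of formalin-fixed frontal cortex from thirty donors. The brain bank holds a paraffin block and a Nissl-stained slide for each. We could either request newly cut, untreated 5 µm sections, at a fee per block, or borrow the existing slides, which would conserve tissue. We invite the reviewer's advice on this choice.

Review. The two sources are at different stages of processing, and this technique draws its contrast from the specimen's physical makeup. Scattering reflects refractive index steps between structures and the material enclosing them. Processing that exchanges that material can push marginal features under the noise floor.

The archived slides have lost their paraffin, which probably accentuates cortical fibers. They would serve for white matter, but are likely to underreport cortical organization. A real age effect could be obscured, or missing signal read as degeneration.

I recommend paying for new sections and imaging them in the wax. That stage yields gray as well as white matter orientations, while xylene erases the gray matter signal and staining restores it incompletely. The methods should specify drying below the wax's melting point, no solvents before scanning, and exposure set on waxed tissue and held constant through the rotation. All donors must be compared at this stage, with no archived slides filling gaps. Since the supporting evidence is sparse, first confirm that coherent cortical orientations recur in adjacent sections, and inspect each map before allowing any dewaxing.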